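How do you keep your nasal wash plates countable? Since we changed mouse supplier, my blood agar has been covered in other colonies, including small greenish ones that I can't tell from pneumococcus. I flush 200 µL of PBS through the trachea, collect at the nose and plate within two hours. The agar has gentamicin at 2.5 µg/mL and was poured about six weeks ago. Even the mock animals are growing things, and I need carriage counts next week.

I'd pour fresh blood agar with gentamicin at 5 µg/mL. Your new mice probably carry more resistant flora, and six-week-old plates may be less selective. This week, plate a mock wash and your inoculum on old, fresh and plain agar to check suppression and recovery.

The green colonies are probably viridans streptococci or enterococci, which may survive gentamicin anyway. If your strain has a resistance marker, use it, for example streptomycin at 100 to 200 µg/mL.

Otherwise, plate neat through 1:1,000 and incubate in 5% CO2. Test several colonies of each type with optochin, counting only types giving zones of at least 14 mm around a 6 mm disc. Freeze leftover wash for lytA qPCR in case the plates remain unreadable.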